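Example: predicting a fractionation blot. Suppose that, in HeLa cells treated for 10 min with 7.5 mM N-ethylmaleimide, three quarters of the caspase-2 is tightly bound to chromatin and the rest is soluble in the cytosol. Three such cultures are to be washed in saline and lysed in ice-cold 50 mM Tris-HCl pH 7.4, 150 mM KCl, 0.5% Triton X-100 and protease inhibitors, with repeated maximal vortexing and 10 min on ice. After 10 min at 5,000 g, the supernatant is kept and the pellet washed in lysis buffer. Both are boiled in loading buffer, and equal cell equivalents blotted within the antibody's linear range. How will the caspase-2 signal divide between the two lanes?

Triton X-100 at 0.5% dissolves the membranes and releases cytosolic caspase-2, while 150 mM KCl is too little salt to strip a tightly bound protein from chromatin. Could the hard vortexing shear chromatin into the supernatant? That would require extensive breakage into small fragments, as sonication or nuclease digestion produces. Here the chromatin stays largely within extracted nuclei, which sediment readily at 5,000 g. Washing removes trapped cytosol, and boiling in loading buffer releases the bound protein. With equal cell equivalents and linear detection, band intensities follow the amounts present. About 75% of the signal will be in the pellet lane and 25% in the supernatant lane, a ratio of roughly 3:1.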